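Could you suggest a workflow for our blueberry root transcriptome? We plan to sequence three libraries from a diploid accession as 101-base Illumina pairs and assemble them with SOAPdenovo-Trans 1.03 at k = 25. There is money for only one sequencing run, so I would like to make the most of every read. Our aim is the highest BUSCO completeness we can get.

Be ready to give up nearly a quarter of those reads. Saving them through light Skewer trimming forfeits about half the BUSCO genes your setup would otherwise recover, although a light trim usually gives Trinity and Trans-ABySS a small boost.

1. Correct all three libraries with Rcorrector's defaults.
2. Clip adapters in Trimmomatic, followed by SLIDINGWINDOW:4:15 and MINLEN:30.
3. Assemble the survivors at k = 25, at k = 21 and with multiple k-mers. The last two can rival or beat Trinity for completeness.
4. Run Trinity on lightly trimmed reads too, and choose after comparing BUSCO scores.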